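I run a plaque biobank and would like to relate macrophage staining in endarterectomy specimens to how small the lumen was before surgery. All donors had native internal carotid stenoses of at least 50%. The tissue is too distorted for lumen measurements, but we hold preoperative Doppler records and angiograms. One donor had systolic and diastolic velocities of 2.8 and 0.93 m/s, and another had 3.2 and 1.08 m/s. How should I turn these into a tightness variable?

You will need each lesion's length as well. Once stenoses reach about 7 mm, longer ones run faster for the same opening, for reasons still unproven. A score built on velocity alone could make a feature of long plaques look like a feature of tight ones.

Begin by setting aside donors with heavy calcification, near-occlusion or contralateral stenosis of 50% or more. The relation is not established for them, or for stents and other arteries.

Next, find the diastolic angiographic view showing each lesion at its longest, and measure the entire narrowing in mm, including its mild shoulders. Call this L. If you must substitute duplex lengths, which are unvalidated, compare two readers.

Using the highest peak-systolic and end-diastolic velocities in m/s, calculate both 0.31 × L/(PSV − 2.02) and 0.12 × L/(EDV − 0.63). Each estimates minimal area in mm². Should your first donor's lesion be 10 mm and your second's 24 mm, you would get about 4 and 6 mm², making the slower one tighter.

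Revisit any pair of estimates that clearly conflicts. Denominators must be positive, which will cost you at least a quarter of lesions, and small denominators give unstable answers. Reject areas exceeding the normal distal lumen, and flag lesions below about 7 mm, where no length effect is known.

Because other groups' experience is mixed, obtain densitometric or intravascular ultrasound areas where possible. Circular areas calculated from diameter can be nearly half the proper size. Keep angiographic lengths, since catheters shift with the heartbeat. Refit velocity against length over area, reassess the cutoff, and see whether reserved donors are predicted better than by velocity alone, with errors unrelated to length.

Even then, regard the areas as noisy research estimates that cannot settle anyone's care.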